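Find a neutrophil gene in cells sorted from zebrafish larvae with the macrophage reporter mpeg1.1:GFP, and you might announce that macrophages express it. However, neutrophils and several other cell types switch on mpeg1.1 themselves. They enter the tube, and checking the fluorescence again simply approves them.

Mouse geneticists meet something similar with Aldh1l1-CreERT2, a tool for deleting genes in astrocytes. Schwann cells in tongue nerves also have Aldh1l1, so effects arising there can be blamed on the brain. Both labels cover more cell types than their reputations suggest.

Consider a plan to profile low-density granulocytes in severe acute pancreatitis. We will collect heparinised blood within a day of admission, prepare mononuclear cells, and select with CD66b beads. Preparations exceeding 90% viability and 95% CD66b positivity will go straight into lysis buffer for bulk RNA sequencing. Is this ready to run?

Identity here hangs on one antigen whose exclusivity in this illness is assumed, and any lineage sharing it will come along unnoticed. The beads do the reporter's job, the purity test repeats the fluorescence check, and monocytes may be our overlooked Schwann cells. If so, we would publish their transcripts as granulocyte biology.

There is a concrete reason to ask. In sepsis, the same selection can yield CD66b-low CD14⁺CD15⁻ monocytic cells among the CD66b-high granulocytic cells, all scoring as positive. Pancreatitis may or may not behave that way, so add CD14 and CD15 staining before and after selection. Use fluorescence-minus-one controls and a scatter gate that admits monocytes. If a CD66b-low CD14⁺ population appears, deplete CD14⁺ cells ahead of the beads and confirm the composition before lysis.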